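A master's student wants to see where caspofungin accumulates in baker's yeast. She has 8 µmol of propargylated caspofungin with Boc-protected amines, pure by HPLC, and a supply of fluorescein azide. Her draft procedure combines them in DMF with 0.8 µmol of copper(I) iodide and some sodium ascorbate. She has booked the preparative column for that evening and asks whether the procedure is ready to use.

Question 1. What is the most important change, and why?

She should include 2,2′-bipyridine immediately. Even protected caspofungin can give no product without a ligand, probably because its crowded hydroxyl and amide groups sequester copper. Her draft provides ten peptide molecules for every copper ion.

Question 2. How should she set up the coupling?

She should dissolve the alkyne and 16 µmol of azide in 1 mL of DMF under argon. A sensible, unoptimized charge is 1.6 µmol of copper(I) iodide premixed with 1.6 µmol of bipyridine, plus 3.2 µmol of ascorbate. LC-MS after two hours at room temperature will show whether warming to 60°C is needed.

Question 3. What should she establish before using the column?

She needs to see alkyne disappearing and a fluorescein-absorbing peptide peak whose singly and doubly charged ions fit the two reactants' total mass. She should also check a small portion run without ligand, because the case for bipyridine rests on little evidence and the failure does not occur in every laboratory.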